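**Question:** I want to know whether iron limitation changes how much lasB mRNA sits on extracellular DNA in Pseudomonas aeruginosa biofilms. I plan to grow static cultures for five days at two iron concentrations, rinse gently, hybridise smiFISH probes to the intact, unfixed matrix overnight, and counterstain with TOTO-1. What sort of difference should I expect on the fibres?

**Best answer:** Your comparison treats brightness as amount, although the target is already bound to something. Staining counts only the sites left free. Immunologists meet this with Siglec-1, a receptor that grips sugars on its own cell and so partly escapes one antibody. Clipping off the sugars brightens the cells as though they had made more receptor.

Here the RNA is held by the DNA fibres, probably as hybrids. Expect nearly blank fibres at both iron concentrations, which you might take to mean that iron has no effect.

The DNA blocks the probes, and you have to digest some of it first. Try RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL for 30 minutes at 37°C. Useful signal generally appears at 0.05–0.1 mg/mL, although fibres begin to fragment at the upper end. Pick the mildest treatment that labels unbroken fibres clearly, and apply it identically to both iron conditions and to the scrambled-probe controls.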